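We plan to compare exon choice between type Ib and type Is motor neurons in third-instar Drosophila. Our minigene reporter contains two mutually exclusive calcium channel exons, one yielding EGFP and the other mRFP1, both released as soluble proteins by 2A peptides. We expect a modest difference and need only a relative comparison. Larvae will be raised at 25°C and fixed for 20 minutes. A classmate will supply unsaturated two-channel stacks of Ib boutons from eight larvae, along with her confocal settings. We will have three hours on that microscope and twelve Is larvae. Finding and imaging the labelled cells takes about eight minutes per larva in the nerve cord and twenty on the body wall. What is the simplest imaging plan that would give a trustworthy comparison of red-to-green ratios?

The nerve cord is attractive because all twelve Is larvae would take 12 × 8 = 96 minutes, whereas the body wall would take 12 × 20 = 240, exceeding the 180 available. However, that would compare Is cell bodies with Ib boutons, making cell type inseparable from compartment.

This is harmless only if the red-to-green ratio is the same throughout a neuron. Release by 2A peptides frees the fluorophores from the channel sequence, and taking a ratio cancels expression level and cell volume. Neither guarantees equal ratios at both locations. EGFP and mRFP1 differ in maturation and may differ in turnover, so protein reaching distant terminals could have a different colour balance. Tissue depth and background could also affect the channels unequally. These biases are unmeasured, but even a small one could imitate a modest splicing difference.

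Needing only a relative comparison removes the need for absolute calibration, but not for matched sampling. Saturation is already excluded in the Ib stacks, and shared rearing and fixation conditions should limit preparation differences. Imaging fewer Is larvae loses some precision, but with only eight Ib larvae, the gain from twelve would be limited anyway.

The best plan is therefore to image Is boutons on the body wall in eight larvae, taking 8 × 20 = 160 minutes. Use the classmate's settings and, as far as possible, the same muscles and segments. Analyse both sets identically, with background subtraction and one ratio per larva. Because identical settings do not guarantee identical laser output, use the remaining 20 minutes to reimage one of her preparations, if well preserved, as a check for a shift between sessions.

This should give a trustworthy comparison of reporter ratios with reasonable confidence, although a very small difference may remain unresolved, and one no larger than the session shift should not be attributed to exon choice.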